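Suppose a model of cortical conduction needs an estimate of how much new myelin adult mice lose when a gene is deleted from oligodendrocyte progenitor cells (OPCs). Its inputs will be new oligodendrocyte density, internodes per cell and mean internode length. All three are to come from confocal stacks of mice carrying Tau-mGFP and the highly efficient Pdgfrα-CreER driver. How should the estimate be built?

New myelin length per volume equals new cell density × internodes per cell × mean internode length. Each factor requires telling cells or sheaths apart.

What can be told apart depends on driver and reporter together. The proposed pair fills motor cortex with GFP, leaving no individual cells to measure. This is unexplained and known from one adult colony. Morphology must therefore come from the separate, less efficient Pdgfrα-CreERT2 line. Pilot it with GFP and PDGFRα staining on day 7 and at the endpoint, requiring resolvable cells and almost empty vehicle controls.

Lower efficiency also means less deletion. Judging roughly from one gene, expect half of OPCs instead of nine in ten, and measure yours independently of GFP. Averaging deleted and intact cells can understate the loss.

It follows that density needs confirmation with the efficient driver, without Tau-mGFP. Give EdU, verify that nearly all OPCs take it up, and compare EdU-positive, CC1-positive densities. Use that comparison for the model's change in cell production, and enter both internode terms as estimates under partial deletion.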